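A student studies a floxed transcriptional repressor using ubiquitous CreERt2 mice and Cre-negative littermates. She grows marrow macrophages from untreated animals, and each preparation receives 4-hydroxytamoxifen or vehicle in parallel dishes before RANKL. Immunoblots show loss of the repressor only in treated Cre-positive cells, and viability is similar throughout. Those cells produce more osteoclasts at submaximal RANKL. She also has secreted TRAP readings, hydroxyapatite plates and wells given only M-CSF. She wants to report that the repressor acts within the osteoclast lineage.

**Question 1. Could conditions inside the donor mice explain the increase?**

No. That explanation arises when a gene is deleted throughout an animal before its marrow is collected. Abnormal stroma or circulating factors can then prime precursors or change their abundance, and this may account for an entire culture phenotype despite equal plating and defined cytokines. Her donors were untreated, and the repressor disappeared only after the cells had been divided between dishes. Each deleted culture therefore has a control with exactly the same life in the mouse. She can interpret the comparison in the ordinary way, with no further experiment to exclude carry-over.

**Question 2. How should she analyse the measurements?**

She should first check that wells given only M-CSF lack osteoclasts. Her blots already establish target loss, and her submaximal RANKL leaves room to detect an increase. Next she should average replicate wells within each mouse and condition, since the mouse is the independent unit. For each animal, she subtracts the vehicle count of TRAP-positive multinucleated cells from the treated count. She then subtracts the mean change in Cre-negative animals from the mean change in Cre-positive animals, which removes the effect of 4-hydroxytamoxifen itself. She reports that estimate with a confidence interval based on the per-mouse changes. Finally, she repeats the calculation for secreted TRAP and resorbed area to see whether activity follows cell number.

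**Question 3. What may she conclude if the interval lies clearly above zero?**

She may write that deleting the repressor in isolated macrophages increases osteoclast formation, supporting a cell-intrinsic role. The sentence needs no qualification about a mutant marrow environment, because these cells never experienced one. Her conclusion covers the stages and conditions she cultured. How much this function contributes to bone mass is a separate question, which a lineage-restricted Cre line could address.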